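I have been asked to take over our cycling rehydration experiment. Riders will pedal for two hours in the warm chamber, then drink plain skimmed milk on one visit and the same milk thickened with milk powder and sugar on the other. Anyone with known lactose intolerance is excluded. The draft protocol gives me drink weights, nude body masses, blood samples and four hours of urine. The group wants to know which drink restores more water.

Where could the water go? Intake minus urine treats everything in the bowel as retained. After hard riding, even habitual milk drinkers may malabsorb the thicker drink, and unabsorbed sugar holds water in the gut. The crossover won't cancel a loss caused by one treatment.

Above all, then, I need every stool weighed separately from urine, with its consistency noted. Taking drink water as mass minus solids, I'll calculate:

Retained water = all water consumed − urine − (stool mass × water fraction) − sweat and respiratory losses.

I'll try fractions from 0.75 to 0.90, enter zero for no bowel movement, and plot each rider's difference between drinks. If the winner changes across that range, the answer is unresolved.

I'll also arrange a day of meals low in fermentable carbohydrate, then record symptoms and breath hydrogen at baseline and half-hourly for four hours. A rise above 10–20 ppm suggests malabsorption without quantifying water loss. I'll ask about later diarrhoea and cross-check against body mass, plasma osmolality and plasma volume. The evidence is thin, so I shouldn't presume that either milk wins.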